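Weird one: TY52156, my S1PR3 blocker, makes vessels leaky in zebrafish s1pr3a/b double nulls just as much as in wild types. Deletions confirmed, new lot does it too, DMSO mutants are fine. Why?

Your leak most likely comes from blocking S1pr1, which TY52156 inhibits in zebrafish embryos despite its mammalian S1PR3 label. An equally strong response without the receptor means S1pr3 isn't required, and your controls already argue against a bad lot, the solvent or fragile mutant vessels.

These are the explanations I'd consider, likeliest first:

- The drug is hitting S1pr1, which maintains the endothelial barrier in both genotypes. At 100 µM in the water it appears to block S1pr1 and spare S1pr3a, so don't count on a lower dose making it S1pr3 selective.
- The exposure is generally toxic. A lipophilic compound can accumulate in embryos and injure the endothelium or heart. If leak accompanies poor flow, edema or cell death, shorten the treatment and reduce the dose, checking the bath for precipitate too.
- The alleles retain function. This is only worth pursuing if your deletions leave most of the coding sequence usable, and an identical response argues against it. If they remove several transmembrane helices, move on.

The quickest test is a dose series in both genotypes, from about a thirtieth of your current concentration up to the full dose. Inject 70 kDa fluorescent dextran into 10 to 15 embryos per group, and measure the ratio of extravascular to intravascular signal at a fixed interval, recording heart rate and flow alongside. Overlapping curves with healthy circulation favor another target, while leak only in sick embryos favors toxicity. Wild types responding at lower doses would suggest an S1pr3 contribution, but I wouldn't expect that.

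To confirm the target, inject s1pr1 or s1pr3a mRNA at the one-cell stage, treat with your dose or DMSO from 5.5 to 24 hours, and see which overexpression phenotype is rescued. Also ask whether partially reducing S1pr1 sensitizes embryos to a dose that normally does nothing. Both are indirect, whereas a signaling assay in cells expressing zebrafish S1pr1 would show directly whether the drug blocks it.

For questions about S1pr3, drop TY52156 and rely on the mutants. Their intact vessels suggest S1pr3 is dispensable for baseline barrier function at this stage, though an inflammatory challenge could still reveal a role.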